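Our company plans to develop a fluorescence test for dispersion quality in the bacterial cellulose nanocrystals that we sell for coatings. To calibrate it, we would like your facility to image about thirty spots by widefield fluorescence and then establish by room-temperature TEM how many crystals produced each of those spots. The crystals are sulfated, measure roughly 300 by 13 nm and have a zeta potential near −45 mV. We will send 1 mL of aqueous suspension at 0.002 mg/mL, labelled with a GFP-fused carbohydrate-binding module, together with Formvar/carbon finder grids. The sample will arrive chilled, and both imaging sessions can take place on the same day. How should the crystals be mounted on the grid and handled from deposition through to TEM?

My first thought is to dry a drop on a glow-discharged grid, image it, then stain it. But I need each spot to contain the same crystals in both microscopes, without creating clusters along the way.

Is the suspension dilute enough? A crystal occupies about 300 × 13 × 13 ≈ 51,000 nm³, which at 1.6 × 10⁻²¹ g/nm³ weighs 8 × 10⁻¹⁷ g. A 5 µL drop at 2 µg/mL holds 10⁻⁸ g, so over a 7 × 10⁶ µm² grid I get 10⁻⁸ ÷ (8 × 10⁻¹⁷ × 7 × 10⁶) ≈ 18 crystals per µm². That is too crowded, and drying could also cluster them and dim GFP, so I favour brief adsorption and wet imaging.

Could I stain first? Acidic uranyl acetate would probably quench GFP, while omitting stain would make touching crystals hard to count. Staining must therefore come between the images, where it could move or remove crystals. At −45 mV, they may adhere poorly to negatively charged, air-discharged carbon. Finder marks would still align perfectly, so they cannot exclude such losses. I need a positive surface.

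I would glow-discharge the grid, apply 0.01% poly-L-lysine for a minute and rinse thoroughly, since free polymer could flocculate the sample. Adsorb the suspension for about 30 seconds, adjusting until spots are well separated, and rinse without drying. Image in dilute HEPES at pH 7.5, carbon side towards the coverslip, with a spacer protecting the film. Float the grid free with buffer, rinse with water, stain with 2% uranyl acetate, wick from the edge and air-dry for low-dose TEM.

I am fairly confident that most crystals will stay put. My two precautions are to map about sixty spots in case squares tear, and to count only where the surrounding pattern matches in both images.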